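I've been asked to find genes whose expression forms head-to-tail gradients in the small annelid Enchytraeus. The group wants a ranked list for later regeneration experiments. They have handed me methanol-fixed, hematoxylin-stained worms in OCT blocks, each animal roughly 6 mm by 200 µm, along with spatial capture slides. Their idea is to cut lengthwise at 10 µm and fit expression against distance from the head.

Those fits need comparable tissue at each distance. If a worm froze on a slant, one section could pass through body wall in front and gut behind, and I would rank gut genes as posterior. A single degree over 6 mm shifts the depth by about 105 µm, half the animal's width. Squaring up the block wouldn't remove that.

So I'll remount each worm on OCT that I've first shaved flat on the chuck, with the head angle locked and the rotation marked. I'll dig the worm out cold, clean off the old medium, settle its whole length onto the shaved face, add chilled OCT and freeze straight away without thawing the base. Then I'll retract, reseat at the mark, wait for the temperature to steady and keep every section. Head and tail should show up within a few cuts of each other.

There is little evidence on how RNA tolerates this, so I'll first compare its integrity in remounted and untouched spares.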